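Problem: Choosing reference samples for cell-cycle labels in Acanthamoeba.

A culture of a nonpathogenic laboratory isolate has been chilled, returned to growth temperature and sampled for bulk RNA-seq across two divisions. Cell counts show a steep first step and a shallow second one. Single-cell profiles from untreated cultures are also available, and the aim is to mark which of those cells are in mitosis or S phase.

A quick list drawn from the steep first step could label growing cells as mitotic. Division transcripts may have faded by the time counts rise, and a cycle that follows chilling may lack much of the normal program. This concern comes from limited Dictyostelium evidence, with cold distortion an untested explanation, so derive the timing in your own organism.

1. Provisionally contrast the lead-up to the second division with the growth period after the first. Leave out early recovery.

2. Express detected genes as percentages of their summed normalized expression. Group by peak time those whose maximum lies more than 1.5 median absolute deviations above their median.

3. Cluster untreated cells separately and find cytokinesis and growth cluster markers.

4. Choose final windows by hypergeometric overlap between markers and time groups, using jointly measured genes as background. Mitotic annotation alone is insufficient.

5. Retain genes that peak in the chosen window and significantly exceed the reference.

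If ribosomal genes dominate, suspect reversed labels. Confirm phases independently, ideally with a PCNA reporter.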